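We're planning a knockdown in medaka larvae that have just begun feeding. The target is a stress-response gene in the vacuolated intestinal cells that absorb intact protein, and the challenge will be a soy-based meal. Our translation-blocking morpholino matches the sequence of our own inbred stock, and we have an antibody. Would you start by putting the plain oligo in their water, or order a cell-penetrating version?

Strain polymorphisms often spoil oligo binding, but matching your own stock takes care of that.

I'd look instead at the fact that these cells ingest whole macromolecules for a living. Where intake is that heavy, even slight leakage from vesicles can deliver enough of a reagent that is normally considered impermeant.

Your vacuolated cells resemble the pinocytic mid-intestinal enterocytes of zebrafish, so you may be about to pay for help they don't need. In zebrafish, immersion in ordinary morpholino at 20 µM, from 6 dpf for 24 hours and on through a challenge, gives useful partial knockdown, with uptake restricted to that segment. The evidence is thin even there, and for medaka it's only a suspicion.

Pilot the plain oligo first. Check that a fluorescein-tagged version marks the same cells as a two-hour soak in 10 mg/ml horseradish peroxidase. Uptake alone won't prove activity, so also bathe larvae for 48 hours in a concentration series including 20 µM, and stain for your protein. If the route works, staining in those cells should fall relative to control-oligo siblings. In that case, begin soaking at least a day before the meal and continue throughout.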